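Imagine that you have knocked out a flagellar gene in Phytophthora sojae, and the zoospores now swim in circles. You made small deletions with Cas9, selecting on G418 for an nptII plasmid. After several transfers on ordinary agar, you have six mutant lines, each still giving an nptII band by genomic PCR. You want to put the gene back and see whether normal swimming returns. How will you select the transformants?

Many of you will rule out G418, expecting the old marker to wake up or to silence the incoming one. That throws away a workable selection. Off the drug, resident nptII often goes completely quiet, and such a line gives essentially no background while fresh nptII still makes it resistant.

The line to fear is the one that is almost quiet. It barely creeps across a drug plate, yet its protoplasts give you false positives in abundance.

So put all six on 50 micrograms per milliliter G418, with sensitive and resistant controls, and drop any that grow. Next, demand that RT-PCR finds no nptII transcript, with actin and a resistant line proving the assay works. Then regenerate protoplasts without plasmid. You need plenty of colonies without drug and none with it. This practice rests on very few recipients in one strain, so those plates matter.

Now add fresh nptII and your gene, synonymously altered at the guide sites, and select again. Purify through single zoospores, genotype, and confirm expression before you score swimming.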